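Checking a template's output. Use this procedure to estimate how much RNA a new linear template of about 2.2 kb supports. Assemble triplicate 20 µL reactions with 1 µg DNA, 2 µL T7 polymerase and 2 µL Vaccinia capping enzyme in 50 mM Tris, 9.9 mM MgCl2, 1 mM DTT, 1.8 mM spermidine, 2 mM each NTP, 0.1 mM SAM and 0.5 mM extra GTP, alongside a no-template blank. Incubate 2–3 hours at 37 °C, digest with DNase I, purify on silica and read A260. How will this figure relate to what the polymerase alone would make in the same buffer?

Suppose we get tight triplicates and a clean blank, but underestimate the template's output. The step those controls cannot see is the capping enzyme suppressing transcription, because it is present in every tube.

Let's try GTP competition first. We have 40 nmol of each NTP, plus 10 nmol of extra GTP, giving a ceiling of roughly 50 µg RNA. At 2.2 kb, that is about 70 pmol of transcripts. One cap apiece consumes about 0.07 nmol GTP out of 50 nmol, which is over a hundredfold too little to matter. The enzyme's triphosphatase can also hydrolyse free NTPs. That loss is harder to size without knowing the enzyme concentration, but it would need to reach tens of nanomoles while T7 is rapidly consuming the same pool. A modest loss is more plausible than a large one.

Could capping obstruct the polymerase? It acts on the 5′ end after that end has emerged, when T7 is already in stable elongation, so we have little reason to expect stalling. The cap itself adds negligible absorbance to 2,200 nucleotides, and silica purification removes nearly all the free nucleotides and SAM.

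We should therefore expect about the same yield as with polymerase alone in this buffer, probably a few tens of micrograms for a good template. The A260 figure is a reasonable estimate of that output, less ordinary purification losses, provided the column is rated for about 50 µg.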